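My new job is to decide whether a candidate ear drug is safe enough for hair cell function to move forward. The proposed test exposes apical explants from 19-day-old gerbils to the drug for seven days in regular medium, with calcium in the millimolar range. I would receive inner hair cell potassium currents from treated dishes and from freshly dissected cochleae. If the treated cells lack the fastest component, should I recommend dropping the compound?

A quick verdict would blame the drug for a loss that happens without it. In this medium, these cells lose fast BK current by about day 5, despite staying recordable with plenty of slow current. I need untreated seven-day cultures as well as fresh tissue. Even then, I cannot detect harm to a current that both cultured groups have lost. I will withhold judgement and request a repeat at about 40 µM calcium, which preserves BK current longer, confirming near −25 mV at 1.0 ms that the untreated cells still have it.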